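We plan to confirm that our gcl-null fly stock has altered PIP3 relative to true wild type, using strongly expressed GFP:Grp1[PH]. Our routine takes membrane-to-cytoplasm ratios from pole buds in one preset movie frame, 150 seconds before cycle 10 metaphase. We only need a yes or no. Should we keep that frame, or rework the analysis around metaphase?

Relying on one moment from an abundant sensor can be risky when you're looking for the loss of an already scarce target, because residual binding may mask the change. With torso mutants, the poles stay bright, possibly through other lipids, and even bud ratios look normal at your chosen time. Wild-type buds have little signal to lose, since GCL already degrades their Torso.

Your mutants lack GCL, however, so Torso survives and PIP3 goes up. That increase is already detectable in bud ratios 150 seconds before metaphase.

Keep your usual frame. Average the buds to give one value per embryo, and compare the genotypes with a Mann–Whitney test, expecting higher ratios in the mutants.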